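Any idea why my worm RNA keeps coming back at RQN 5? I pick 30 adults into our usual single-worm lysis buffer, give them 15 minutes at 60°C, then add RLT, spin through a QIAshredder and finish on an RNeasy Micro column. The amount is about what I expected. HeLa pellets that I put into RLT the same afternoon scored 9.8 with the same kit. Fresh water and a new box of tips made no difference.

The 15 minutes at 60°C in lysis buffer is my main suspect. That digestion can degrade RNA while leaving yield normal, probably because worm RNases act before proteinase K destroys them. The buffer's magnesium may also promote cleavage when warm. Your HeLa cells skipped that step, which largely clears the kit.

Drop the digestion entirely, since beads alone recover about as much RNA and should leave it intact. Pick into a few microlitres of M9, add 350 µL of RLT with 1% β-mercaptoethanol, and immediately bead-beat, starting with two 30-second bursts. Without beads, grind the frozen worms with a pestle and add RLT before they thaw. Check for intact bodies and disrupt for longer if any remain, since a QIAshredder won't reliably break cuticles.

To confirm, run both methods side by side, aiming for RQN 8 or above, and incubate some good HeLa RNA in your worm buffer at 60°C to test the buffer itself. If scores stay low, disrupt in TRIzol and put the aqueous phase, with ethanol, through your column.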